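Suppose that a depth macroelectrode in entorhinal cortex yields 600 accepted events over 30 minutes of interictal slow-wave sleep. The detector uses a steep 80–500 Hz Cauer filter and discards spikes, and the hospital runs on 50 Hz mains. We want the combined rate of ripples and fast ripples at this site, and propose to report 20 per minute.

Let S(f) be an event's raw power spectrum and H(f) the filter response. The detector sees |H(f)|²S(f), which is strongly suppressed below the passband whatever S does there. An event whose S peaks at 70 Hz can thus be accepted, provided it has enough power higher up. About one in five pooled detections from this kind of recording does peak below 80 Hz.

It follows that we must recover S itself. Stockwell-transform one second of raw signal around the event, take power at the instant of the largest filtered Hilbert envelope, and maximize over 60–500 Hz.

A low maximum could still hide an accompanying ripple. Since 1/80 second is 12.5 ms, confirm a slower rhythm by requiring several regular raw cycles longer than that, a peak surviving local baseline correction, and no distinct peak above 80 Hz.

With G confirmed events, the first accounting to try is G/30 per minute for gamma and (600 − G)/30 for the rest. If G were 90, these would be 3 and 17. Measure G at this contact and report both rates.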